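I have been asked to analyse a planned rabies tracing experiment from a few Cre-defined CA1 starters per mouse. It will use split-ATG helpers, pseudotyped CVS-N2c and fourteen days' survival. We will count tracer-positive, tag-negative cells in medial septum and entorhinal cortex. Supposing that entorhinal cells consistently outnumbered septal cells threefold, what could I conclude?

Starter death comes to mind first, but visible damage with this strain typically takes over thirty days, and we stop at fourteen.

I am also trusting a genetic switch to be fully off, and a faint remainder can distort small counts. In this method, helpers probably leak enough TVA receptor without Cre to admit tracer directly, creating untagged false inputs. Comparisons involving local cells therefore need survival-matched no-Cre controls, with both the mean and the highest count subtracted in turn.

However, that background sits around the injection and does not reach distant regions. Both of my regions are distant, so it enters neither count. I will calculate the entorhinal-to-septal ratio as usual, without subtraction, and estimate its uncertainty across animals. The supposed result would show that entorhinal cortex supplies about three times as many labelled inputs as the septum.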